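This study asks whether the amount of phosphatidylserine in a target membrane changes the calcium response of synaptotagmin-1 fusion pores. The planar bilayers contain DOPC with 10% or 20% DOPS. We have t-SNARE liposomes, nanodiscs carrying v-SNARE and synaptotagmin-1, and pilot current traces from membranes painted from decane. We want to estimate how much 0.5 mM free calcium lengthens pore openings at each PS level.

These traces arise when a nanodisc opens a fusion pore in a bilayer that has thinned from a film of lipid in decane. The membrane therefore depends on what the decane dissolves. With a poorly soluble lipid such as saturated DPPS, painting can fail or deliver too little, and the lipids must instead be dried onto the aperture from water, with decane added last. Here the only PS is DOPS. Both it and DOPC dissolve readily in decane, so we will paint as usual.

1. Combine the chloroform stocks at each mole ratio, remove the solvent, and dissolve the films in decane at the same total concentration.
2. Pretreat the aperture with the painting solution and mount the cup. Add 25 mM HEPES, pH 7.4, with 10 mM KCl in trans and 100 mM KCl in cis.
3. Paint the membrane and follow its thinning by capacitance.
4. Add t-SNARE liposomes to cis, allow them to fuse, and perfuse away the excess. Reject leaky or noisy membranes before adding nanodiscs.
5. Record at one fixed voltage, with or without 0.5 mM free calcium. Interleave the conditions across days, using the same protein batches and preparation throughout.
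6. Analyze only recordings with a single pore. If multiple pores are common, lower the t-SNARE input for all conditions.
7. Identify openings with the same filter and threshold rule for every trace. Calculate each recording's mean open time as total open time divided by the number of openings.
8. At each PS level, divide the geometric mean of those values with calcium by that without it. Compare the two ratios through the interaction between calcium and PS level in a linear model of log mean open time.
9. Report confidence intervals and exclusions, counting each independently formed bilayer as one replicate, because openings from the same pore are not independent samples.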